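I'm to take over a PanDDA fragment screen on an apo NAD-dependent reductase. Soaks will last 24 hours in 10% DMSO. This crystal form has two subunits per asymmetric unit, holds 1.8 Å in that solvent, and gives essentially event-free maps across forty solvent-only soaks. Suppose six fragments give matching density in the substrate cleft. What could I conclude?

Solvent damage is the obvious worry, but these crystals keep their resolution in DMSO.

More relevant is that hits are defined as exceptions, so routine variation could pass for discovery. Some programs likewise mistake tagged single cells for pairs, possibly by reading slight contamination as a second tag. In an apo enzyme, loops left mobile without cofactor can flood PanDDA with false events, which is the reason for co-crystallizing with NAD.

But such loops would vary without fragments too, and the solvent-only maps are clean. That is a condition under which apo screening works.

I'll keep these crystals and model the fragments normally. I could report six binders in the cleft, leaving inhibition for an activity assay to decide.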